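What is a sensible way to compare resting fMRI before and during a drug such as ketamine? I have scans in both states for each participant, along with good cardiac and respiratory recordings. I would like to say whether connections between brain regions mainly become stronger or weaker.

Analyse the data with and without spatial independent component analysis (ICA) denoising. Drug-related artefacts can outlast regression of good recordings, so ketamine can show mostly increases after physiological or tissue regression, yet mostly decreases after ICA.

Regress out ICA noise, motion and physiology together, then compare against physiology, tissue and ICA separately, always including motion. Check regressor count by adding phase-randomised ICA and physiological regressors (|r| < 0.1 with the originals) to the tissue model. If that reproduces the ICA result, suspect nonspecific signal loss. Otherwise favour ICA, but report every version, because it can overclean.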